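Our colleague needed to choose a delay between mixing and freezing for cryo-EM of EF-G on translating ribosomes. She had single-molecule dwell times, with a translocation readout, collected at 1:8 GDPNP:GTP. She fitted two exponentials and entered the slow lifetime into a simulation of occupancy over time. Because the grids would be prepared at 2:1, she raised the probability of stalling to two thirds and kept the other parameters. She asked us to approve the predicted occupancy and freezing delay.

Rescaling the stall probability while keeping its duration is the routine approach, but it probably makes these stalls several times too short. EF-G appears to escape by replacing GDPNP with GTP on the ribosome. At 2:1, the replacement is more often another analog, which extends the stay. Her stall probability is also unsupported, since the slow fraction can fall well below the analog's share of the pool. Both errors enter the predicted occupancy and its time course.

We recommend the following work before she makes grids.

1. Collect dwells at 1:8, 1:2 and 2:1, plus GTP alone, all at the total nucleotide concentration intended for freezing.

2. Plan around τ ≈ τ0(1 + aR), with R the analog:GTP ratio, τ0 the mean time for analog dissociation and a its relative capture efficiency. Setting a = 1 suggests nearly triple her current lifetime. Allow a twofold margin, and keep this unvalidated estimate out of the final simulation.

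3. Record for several minutes with a bleaching lifetime around 10τ, or measure bleaching and subtract its rate. Otherwise the lifetime could look deceptively constant.

4. Keep productive visits, timed from step to departure, and treat unfinished ones as censored.

5. Fit a fast and a slow exponential by maximum likelihood, estimating the slow lifetime and fraction afresh for each mixture. This is the essential change.

6. Compare the fits. If only the fraction climbs, her original lifetime can stay. If the lifetime also climbs, exchange is supported, though not directly observed. Check for fluorescence gaps that might reveal a second EF-G arriving.

7. Rerun the simulation with the lifetime and fraction measured at 2:1, carrying their uncertainties through, and choose a delay near the highest predicted occupancy.

If she later changes the grid mixture, she will need both parameters at that new ratio.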